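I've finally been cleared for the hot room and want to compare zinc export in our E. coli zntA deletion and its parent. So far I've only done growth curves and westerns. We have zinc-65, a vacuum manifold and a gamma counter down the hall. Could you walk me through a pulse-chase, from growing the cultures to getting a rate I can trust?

I'd load the cells with zinc-65, chase with cold zinc, and filter samples over time. Rehearse without isotope first, and agree on shielding and waste with radiation safety, since the 1.1 MeV gamma needs lead and the half-life is 244 days.

Grow both strains at 37 °C in MOPS glucose medium to an OD600 of about 0.4. To induce zntA, give both a final 30 to 60 minutes in zinc the mutant tolerates, starting around 10 µM. Wash and resuspend at an OD of 1 in warm, aerated medium with glucose and low phosphate, so zinc stays soluble. Load for 20 minutes with 5 µM zinc at about 1 µCi/mL, aiming for at least 5,000 cpm per sample.

Beforehand, find each strain's half-inhibitory zinc concentration (IC50) for growth in that medium, and chase both at about a tenth of the mutant's. Near its IC50, the chase can overload the mutant and slow label loss, exaggerating the defect. If your dose isn't a large excess over the loading zinc, spin the loaded cells down and resuspend in label-free medium with 5 µM zinc, or less if the mutant requires it.

Take two time-zero samples, start the chase, and filter 200 µL at 0.5, 1, 2, 5, 10, 20 and 30 minutes. Use presoaked 0.45 µm cellulose ester filters and immediately wash twice with 5 mL of buffered saline containing 1 mM EDTA to strip surface zinc. Include cell-free blanks, an aliquot of labeling mix, an unchased sample and a chase on ice, which should show little loss. Check by plating that the mutant survives the chase.

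Subtract the blanks and fit the fraction remaining to an exponential with a plateau. Compare rate constants and initial slopes across at least three independent cultures, pairing the strains each day. Report starting zinc per OD too, because the mutant may load more.

Expect slower export in the deletion, with some remaining through ZitB, and confirm the difference by complementation. Use your first run as a pilot, and if most of the loss happens before the second sample, drop to 25 °C. Overload thresholds vary, so also try a few chase doses, measuring total zinc before and after by ICP-MS in nonradioactive parallel cultures. If label loss slows while total zinc soars, use a lower dose.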